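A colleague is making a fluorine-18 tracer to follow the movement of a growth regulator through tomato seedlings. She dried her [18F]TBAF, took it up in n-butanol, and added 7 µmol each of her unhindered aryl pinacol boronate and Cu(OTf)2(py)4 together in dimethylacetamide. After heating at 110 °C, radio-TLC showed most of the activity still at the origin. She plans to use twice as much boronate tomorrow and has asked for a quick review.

Before spending more boronate, she should change the order of addition. She should dissolve the two reagents separately, stir only the copper with the fluoride for 5 minutes at room temperature, and then add the boronate and heat. At low loading this can roughly double conversion, possibly because a copper–fluoride complex has time to form. Adding everything together skips that step and can make the precursor seem insufficient. The evidence comes from one substrate, so she should run replicates with and without the stir on hers.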